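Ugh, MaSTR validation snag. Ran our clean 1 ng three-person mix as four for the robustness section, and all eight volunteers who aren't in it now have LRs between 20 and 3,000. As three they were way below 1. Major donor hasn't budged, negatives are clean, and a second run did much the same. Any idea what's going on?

My best bet is that you're reading the Simple LR, which a spare contributor can inflate. Check the Overall LR for the same eight. Despite its "sub-sub-source" label, that's the one to report for whether someone contributed.

Three people already explain the peaks, so the fourth is poorly constrained and nearly anyone fits it through dropout. The Overall LR holds a person in one contributor position across all loci, then averages over positions. The Simple LR doesn't track position, which probably lets people match different components at different loci. The major is well defined, so it stays put. Confirm both definitions in your version. Overall LRs around or below 1 would settle it, though expect weaker exclusions than as three.

If the Overall LRs are high, something else is wrong, since an unrelated non-contributor should reach 1,000 at most once in a thousand comparisons. Look at the fourth component's proportion and whether all eight are being fitted to it. A share of a percent or two, with support at loci where their distinguishing alleles are absent, points to biased scoring of that component. If one or two loci drive the LR, check those for unmodelled stutter, pull-up or frequency errors. Confirm that both propositions have four contributors and the same conditioning, and that theta and frequencies match the three-person run.

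Then compare at least a few hundred random profiles, simulated from your frequency table, under both three and four. Poor convergence is less likely, given that your second run agrees, but repeat one volunteer with five to ten times the burn-in and iterations. If that LR falls to about 1, you need longer chains. If it holds and most random profiles also score above 1, send the project to SoftGenetics.

Keep the result in your robustness section, and try overassigning a few other mixtures, including a two-person one run as three. Record both LRs, since the inflation may vary by kit and mixture. Name "Overall LR" in your reporting template, and require a rerun with one fewer contributor whenever an inclusion rests on a trace component. If Overall LRs also give false support, use those data to set a minimum reportable contributor proportion.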